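# Restoring floral proline in 35S:P5CS Arabidopsis with mild salt

## When a constitutive transgene falls short in flowers

A constitutive promoter does not guarantee that a transgene delivers its product where and when you need it. In proline-deficient Arabidopsis carrying the proline synthesis gene P5CS2 under the 35S promoter, inflorescence proline is low under normal watering. Mild salt restores it to about the unstressed wild-type level, with no evident worsening of the mutant's pollen defects. Young plants may give no warning, because expression and proline can be high before flowering and then fall.

When testing whether proline from surrounding tissues rescues pollen, the natural approach is to avoid stress and discard lines with low floral proline. Here, that means throwing away usable plants.

The likely explanation is that the transgene is silenced around flowering and salt relieves the silencing. Salt might instead alter proline metabolism or transport on top of residual transgene activity. The treatment is useful either way.

## Salt watering from the onset of flowering

Keep the lines and water them with salt. A regime that works is 100 mM NaCl twice a week, from the onset of flowering until the experiment ends. Treat wild-type and untransformed mutant plants alongside them, so that effects of salt are not credited to the transgene.

Restoring floral proline this way does not rescue the pollen, about half of which stays defective. The benefit is a more informative negative result, since low overall floral proline no longer explains the failure. The 35S promoter is essentially inactive in maturing pollen. Expressing P5CS2 in the pollen itself rescues it fully, and expressing it in the tapetum, the adjacent nourishing layer, rescues it partly. Neither needs salt.

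## Other lines, and when plain water is enough

Salt restores floral proline with 35S:P5CS2 in Col-0 plants homozygous for *p5cs1* and heterozygous for *p5cs2*, and it appears to help with 35S:P5CS1 too. Its value beyond these cases isn't established, nor is its cost to growth and yield.

For other 35S:P5CS lines, compare inflorescence proline with that of the untransformed parent grown alongside under normal watering. If the transgene already raises it clearly, plain water is fine. Otherwise, try salt on a few plants before discarding the line.

With 35S:P5CS2 in this mutant background, expect low floral proline however good the rosettes look, and start salt watering when flowering begins.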